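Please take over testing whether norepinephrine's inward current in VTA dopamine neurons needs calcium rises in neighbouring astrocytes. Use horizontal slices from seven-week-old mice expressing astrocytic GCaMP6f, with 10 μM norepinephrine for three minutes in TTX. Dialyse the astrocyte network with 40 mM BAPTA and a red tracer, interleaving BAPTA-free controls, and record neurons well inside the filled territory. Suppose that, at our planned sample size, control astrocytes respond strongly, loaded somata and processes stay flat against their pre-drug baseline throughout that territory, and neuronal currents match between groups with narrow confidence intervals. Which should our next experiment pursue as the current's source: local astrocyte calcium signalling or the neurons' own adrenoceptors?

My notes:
An unchanged current only counts if the astrocyte signal was really removed where it matters. My first concern would be BAPTA reaching somata while sparing processes, since tracer spread alone doesn't establish adequate buffering. Here, though, GCaMP stays flat in processes throughout the territory, and interleaved controls respond strongly. Events below optical resolution remain conceivable, but a fast chelator that abolishes every visible response should at least dent a current depending on them.

Could the flat traces just mean a dead reporter? Dialysis might wash GCaMP out of the patched astrocyte, but the protein is far too large to cross gap junctions, so the coupled cells keep theirs. Controls undergo patching too. Saturation at baseline makes little sense in cells being loaded with that much chelator. I believe the block.

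Next is geometry. Dopamine neurons have long dendrites, well preserved in horizontal slices, and some may reach unfilled astrocytes. Still, the neurons lie well inside the territory, so their somata and proximal dendrites are covered. Distant astrocytes would have to supply essentially the whole current to leave it unchanged, and the narrow intervals exclude a substantial partial loss. That is too contrived to rescue a local mechanism.

Finally, independence from astrocyte calcium doesn't itself prove a direct action. TTX leaves spontaneous transmitter release intact, so terminals could contribute. Norepinephrine can also activate D2 receptors, although their potassium current should be outward at ordinary holding potentials. Neither possibility favours astrocyte calcium, and neuronal alpha-1 receptors offer a straightforward route to an inward current. Locating the receptor is exactly what the next experiment is for.

I'll pursue the neurons' own adrenoceptors, keeping the same application in TTX and testing whether the current is blocked by prazosin and by GDP-beta-S in the recording pipette. I'm confident that local astrocyte calcium rises are unnecessary under these conditions, and fairly confident the source is postsynaptic. The astrocyte experiment needs no further work before we move on.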